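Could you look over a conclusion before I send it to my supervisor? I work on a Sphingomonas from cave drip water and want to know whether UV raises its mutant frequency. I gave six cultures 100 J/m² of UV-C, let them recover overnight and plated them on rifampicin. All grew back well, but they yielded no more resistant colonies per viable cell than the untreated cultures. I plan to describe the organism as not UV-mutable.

That description could mislabel a strongly mutable organism. Your exposure may have killed most would-be mutants, with overnight growth hiding the damage. Divide fresh cultures among 0, 2, 5, 10, 20 and 100 J/m², and plate for survival straight away. After dark recovery, divide each dose's median mutant frequency by the untreated median. Go lower if 2 J/m² responds best or still kills heavily. This advice rests on limited evidence from pseudomonads, so let the series show what suits Sphingomonas. Meanwhile, tell your supervisor the result is inconclusive because lower doses are untested.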